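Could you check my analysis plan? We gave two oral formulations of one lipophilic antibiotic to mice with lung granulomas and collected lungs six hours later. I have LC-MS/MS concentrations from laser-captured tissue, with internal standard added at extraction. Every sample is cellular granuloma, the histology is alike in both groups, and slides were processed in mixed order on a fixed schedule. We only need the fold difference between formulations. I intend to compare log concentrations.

Your plan is sound. Microdissection distorts comparisons when samples lose different fractions of their drug, as can happen when lesions are compared with normal lung. That situation calls for matched homogenates of each tissue. You are measuring one drug in one tissue type with identical handling, so any proportional loss is shared and cancels in the ratio.

Use one log concentration per mouse, calculate the difference between group means with its confidence interval, and exponentiate. Report that fold difference without a recovery correction, bearing in mind that absolute concentrations could still read low.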